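Chemicals added early in a sample's life can interfere much later. I've been reading about thimerosal, which preserves vaccines but also accompanies them into an antibody assay for potency. There it lowers the signal, perhaps by damaging the antibody or plate coating, while a preservative-free standard escapes. Any useful additive might outstay its purpose like that.

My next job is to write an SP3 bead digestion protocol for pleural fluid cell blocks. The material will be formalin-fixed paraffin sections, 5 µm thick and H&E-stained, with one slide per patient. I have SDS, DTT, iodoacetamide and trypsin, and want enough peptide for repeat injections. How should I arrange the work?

My samples also contain an additive whose job is finished and which could hinder what follows. The stain is my thimerosal, and I might lose peptide and dismiss good specimens as too sparse. Vaccine analysts can compensate with a matched reference, but that wouldn't give me any material back. I need removal.

For H&E brain sections, reducing and alkylating in the lysate can waste up to 80% of the yield, probably through eosin, while cleaning first gives roughly what unstained tissue does. I'll therefore extract without DTT or iodoacetamide, bind in 70% acetonitrile, and do two 70% ethanol washes and one with acetonitrile. Then come 10 mM DTT, 20 mM iodoacetamide and trypsin. Cell blocks may behave differently, so I'll first compare yields from both orders on spare stained and unstained sections.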